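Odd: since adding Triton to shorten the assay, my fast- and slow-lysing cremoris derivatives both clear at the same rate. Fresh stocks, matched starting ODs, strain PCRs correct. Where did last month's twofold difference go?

The Triton has most likely hidden it. Detergent disrupts the membrane and releases the normal restraints on autolysins such as AcmA, so both strains lyse near their maximum rate. If your derivatives differ in how readily lysis starts, you have bypassed the step that separated them.

Split one washed suspension of each strain between last month's buffer alone and the same buffer with Triton. Add a few lower concentrations, say 0.001, 0.005 and 0.01%, if you have room. Run one plate at 30 °C and another at 37 °C, since warming can speed lysis while preserving differences that detergent hides. Read OD600 every ten minutes or so overnight, with a final reading at 24 hours, and compare lag times and initial slopes. If the gap returns without detergent, you have your explanation. Keep a low dose only if it preserves that gap across three independent cultures.

If the Triton curves are mostly over within a few readings, you may simply be missing the difference, so read every minute or two. If the strains also match without Triton, check harvest phase, medium batch and buffer pH against last month's notes. Matching the OD of the suspensions does not match the cells' growth stage, which strongly affects autolysis.

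To save time without detergent, switch to 37 °C if it keeps last month's ranking, which needs checking because strains respond differently to heat. Otherwise, run a sealed plate overnight and use the percentage OD loss at the earliest point where the strains separate reliably.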